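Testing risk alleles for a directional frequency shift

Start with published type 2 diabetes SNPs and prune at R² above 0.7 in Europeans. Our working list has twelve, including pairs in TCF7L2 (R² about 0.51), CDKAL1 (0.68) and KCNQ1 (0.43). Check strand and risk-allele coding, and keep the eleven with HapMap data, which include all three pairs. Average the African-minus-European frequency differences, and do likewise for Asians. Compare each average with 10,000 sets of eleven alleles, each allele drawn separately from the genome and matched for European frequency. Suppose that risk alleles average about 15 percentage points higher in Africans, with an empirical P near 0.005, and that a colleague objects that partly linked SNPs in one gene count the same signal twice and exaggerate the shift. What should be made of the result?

Linked alleles tend to shift together, so drawing them separately makes the null distribution too narrow. Linkage gives those genes extra weight but does not inherently push the average in either direction. Here the three pairs have correlations of roughly 0.7 to 0.8. If their frequency differences correlate similarly, the variance of the mean rises about 40% and its standard deviation about 18%. That moves P from 0.005 to roughly 0.02, and even treating each pair as perfect duplicates leaves it below 0.03 or so. The colleague is right that P is somewhat optimistic, but the conclusion stands: these risk alleles are more frequent in Africans than expected for matched alleles.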